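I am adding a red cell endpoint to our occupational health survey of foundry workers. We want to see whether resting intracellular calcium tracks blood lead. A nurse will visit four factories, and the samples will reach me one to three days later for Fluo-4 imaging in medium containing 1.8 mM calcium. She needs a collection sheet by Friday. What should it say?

The customary choice is heparin at room temperature, meant to leave calcium available and pumps working, but it pushes resting calcium upward. Warm cells burn through glucose, lose ATP and grow permeable to calcium. Your most distant factory could look the most affected simply through travel. Substituting EDTA without cooling would not help.

Her sheet should read: "Fill a citrate-phosphate-dextrose-adenine (CPDA) tube to the mark. Do not substitute plain citrate. Refrigerate at once and dispatch at about 4°C, insulated from the coolant. Enclose a healthy, unexposed volunteer's blood handled the same way." Keep the lead sample separate.

At your bench, use glucose and calcium in the wash and dye solutions. Follow the signal through any temporary overload and choose one equilibration time on the plateau. Record hemolysis, since the most affected cells may have ruptured.

Experience elsewhere is inconsistent, and the supporting evidence covers only healthy blood. Before launch, measure exposed and unexposed donors immediately and after one, two and three days of chilled, intermittently shaken storage. Normalize to each person's first reading. If drift rivals the expected exposure effect, shorten delivery or image locally.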